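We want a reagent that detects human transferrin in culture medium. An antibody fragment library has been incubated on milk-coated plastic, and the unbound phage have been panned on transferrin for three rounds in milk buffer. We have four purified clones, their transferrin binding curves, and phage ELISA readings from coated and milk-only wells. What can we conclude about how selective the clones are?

Consider what a clone must do to survive. It must escape capture by milk and then bind transferrin. Escape requires only that little binding occurred under those conditions, which can also happen when a milk protein is scarce or masked. Milk contains lactoferrin and some bovine transferrin, both sharing the target's fold. A clone recognising a shared surface could therefore pass both stages and bind a relative as tightly as the target.

It follows that these relatives are the first controls, especially if milk-only wells read high. Titrate each purified relative beside human transferrin, using one assay orientation and fitting model. For micromolar binders, start with twofold steps from about 0.08 to 10 µM. Calculate Kd(relative)/Kd(target) for each clone. A ratio near one means no discrimination, and any Kd beyond the tested range is approximate.

Also test bovine serum albumin at 10 µM to detect stickiness, and run the unselected parent framework against the whole panel. If both are negative, binding to a relative suggests a shared epitope. How often depletion fails is unknown, so measure all four clones.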